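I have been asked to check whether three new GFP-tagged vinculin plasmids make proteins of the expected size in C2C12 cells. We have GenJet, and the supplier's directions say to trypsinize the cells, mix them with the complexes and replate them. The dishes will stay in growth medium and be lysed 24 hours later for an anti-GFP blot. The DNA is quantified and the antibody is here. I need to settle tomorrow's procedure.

Is there any reason to depart from the directions? GenJet transfection in suspension causes trouble when C2C12 cells must go on to form myotubes, because they then fuse poorly and express little. For that job I would treat an attached, nearly confluent layer and begin differentiation about 3.5 hours afterward. My cells, however, will be lysed as myoblasts after a day in growth medium, so nothing depends on fusion. I will follow the supplier's suspension procedure, include an untransfected dish, and compare the bands with their predicted sizes.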